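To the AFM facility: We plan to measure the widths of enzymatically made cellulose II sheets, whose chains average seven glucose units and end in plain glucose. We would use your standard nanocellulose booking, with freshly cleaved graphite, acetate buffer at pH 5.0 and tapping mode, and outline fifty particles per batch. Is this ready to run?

Reply: Your booking carries a support over from native fibres to particles assembled from short chains. A surface that holds such particles may also rearrange them, or retain only certain kinds, so the image can depend on what lies underneath.

Here, that could mean reporting widths peculiar to graphite as widths of your product. For your end group this is only a suspicion, but it has a basis. Related sheets with p-nitrophenyl ends look round and soft on graphite and track poorly, whereas on mica they are rigid sheets. Both are roughly 4 nm high, so thickness gives no warning.

Please let us image one batch on both supports first. For mica, we will borrow the preparation that works for the labelled material: spread 60 µL at about 4 mg/mL on a freshly cleaved square centimetre, air-dry for 16 hours, rinse with water and rehydrate in your buffer. We will compare outlines, agreement between trace and retrace, and stability on rescanning. If only mica gives stable sheets, book every batch on mica.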